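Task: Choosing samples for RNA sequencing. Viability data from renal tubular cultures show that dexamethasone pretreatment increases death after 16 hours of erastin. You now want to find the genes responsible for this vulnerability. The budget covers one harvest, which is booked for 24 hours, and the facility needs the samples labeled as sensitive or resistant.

Likely problem: The steroid cultures you label sensitive may be the better survivors by 24 hours. Receptor-dependent ferritin induction and reduced available iron appear able to outweigh the early cost of losing glutathione.

Remedy: Before sequencing, follow survival from death onset through extensive control killing. Calculate steroid viability divided by vehicle viability for each replicate and time, and test the treatment-by-time interaction. Harvest while the ratio is below 1 to study vulnerability, or above 1 to study protection. Check ferritin, labile iron, and glutathione in both windows. This switch is known from one line, so let your pilot determine the labels.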